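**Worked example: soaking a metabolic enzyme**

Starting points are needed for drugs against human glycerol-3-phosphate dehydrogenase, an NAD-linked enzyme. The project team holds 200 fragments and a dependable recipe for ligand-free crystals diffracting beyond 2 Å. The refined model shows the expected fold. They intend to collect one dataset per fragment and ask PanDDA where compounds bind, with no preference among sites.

Events arise wherever one crystal's density deviates from the average of many. Bound fragments produce them, but so do loops loosened by an absent cofactor, and these can dominate despite good diffraction. The team should therefore grow its screening crystals with saturating NAD, giving up a pocket it does not specifically need. Mix 5 mM NAD into the protein before crystallization, raising this if free NAD in the drop falls short of roughly twenty times Kd. The benefit is not widely tested, so confirm in a solvent-only pilot that loop events do not recur.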